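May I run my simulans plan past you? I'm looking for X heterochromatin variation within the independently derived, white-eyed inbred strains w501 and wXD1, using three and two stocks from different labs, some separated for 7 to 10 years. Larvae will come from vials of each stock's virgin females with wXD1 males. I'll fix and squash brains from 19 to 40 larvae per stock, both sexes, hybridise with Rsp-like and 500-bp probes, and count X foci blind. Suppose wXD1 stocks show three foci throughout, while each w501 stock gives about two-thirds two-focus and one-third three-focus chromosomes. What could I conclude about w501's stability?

Let's draw the cross and see whose X chromosomes we are counting. A son gets his only X from his mother. A daughter gets one from her mother and one from her wXD1 father. With equal numbers of each sex, one-third of the X chromosomes on our slides are therefore paternal.

In the wXD1 comparison this is invisible, because both parents contribute three-focus chromosomes. In the w501 crosses it doesn't cancel. If every w501 X has two foci, we expect two-thirds two-focus and one-third three-focus chromosomes, exactly as supposed.

We might wonder whether two white-eyed strains were accidentally mixed. But contamination, like new rearrangement, would have to reach the same frequency in three separate stocks, and it would push the three-focus share above the third already supplied by the fathers. There is no excess to explain.

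So we would read this as w501 being uniformly two-focus, with no evidence of instability across these stocks, although rare variants or changes that preserve focus number could be missed. We can confirm it by splitting the counts by sex: every son should have a two-focus X, and every daughter one of each. Only three-focus sons, or daughters with two three-focus chromosomes, would suggest variation within w501.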